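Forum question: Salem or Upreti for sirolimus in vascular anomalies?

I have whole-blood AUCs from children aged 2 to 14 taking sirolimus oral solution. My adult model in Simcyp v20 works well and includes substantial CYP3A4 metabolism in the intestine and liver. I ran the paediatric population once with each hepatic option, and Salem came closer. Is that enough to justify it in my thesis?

Best answer: Not yet, because you changed two organs. Salem loads a maturing intestinal curve, while Upreti loads no intestinal ontogeny. Too little gut activity inflates oral AUC and can discredit a reasonable liver function.

Run each liver option with three explicitly entered gut curves: maturing, flat and Upreti's hepatic parameters copied across. Hold CYP3A5 ontogeny fixed. Favour predicted/observed ratios near 1 with no age slope. If the winning liver depends on the gut curve, your data cannot identify hepatic maturation. Evidence for Upreti in both organs is thin and mixed, so test it against your AUCs.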